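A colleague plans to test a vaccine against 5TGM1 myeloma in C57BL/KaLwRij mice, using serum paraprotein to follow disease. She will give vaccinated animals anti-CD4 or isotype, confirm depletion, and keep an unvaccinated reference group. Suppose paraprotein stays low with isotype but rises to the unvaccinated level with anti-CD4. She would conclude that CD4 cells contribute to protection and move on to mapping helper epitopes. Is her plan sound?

The telling detail is the direction of the change: her depleted mice would lose their protection outright.

Depletion becomes hard to read when tumors stay small. Anti-CD4 appears to slow a different myeloma, bone marrow-homing MOPC315, in vaccinated BALB/c mice, and restraint of that sort could hide the loss of protective cells. Unchanged or improved protection would therefore leave the subset's role open, and she would need to compare antibody with isotype in unvaccinated, challenged mice.

The outcome she describes does not have that ambiguity. Even if anti-CD4 also restrained 5TGM1, it would lower paraprotein in the depleted group and make the loss of protection look smaller than it really was. It could not generate the rise. Her inference thus holds whether or not the MOPC315 effect extends to her model, and she needs no cell transfer to support it.

With that result and depletion confirmed, she should report that CD4 cells contribute to protection and begin the epitope mapping.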